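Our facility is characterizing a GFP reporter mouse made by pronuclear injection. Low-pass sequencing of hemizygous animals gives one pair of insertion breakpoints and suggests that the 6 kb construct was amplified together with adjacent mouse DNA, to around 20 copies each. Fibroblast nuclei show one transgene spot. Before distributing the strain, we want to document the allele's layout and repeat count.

We will treat 20 as a total per cell until its division among arrays is measured. Injected constructs commonly form head-to-tail concatemers. One could sit near the mapped repeats, share their spot and leave no junction reads at low coverage. Similar construct and flank depths are too coarse to exclude it.

1. We will blot DNA cut once within the construct and probe for GFP. Construct-only repeats should give a 6 kb band, and construct-mouse repeats should give the predicted junction band. A digest that spares the construct will check for extrachromosomal copies.

2. We will multiply the junction band's share of lane signal by 20 to estimate copies in the mapped array.

3. We will examine about a hundred construct-positive molecules by fiber-FISH, labeling construct and flank differently and retaining molecules without flank. The highest alternating counts will be checked against step 2, since breakage shortens arrays. The proportion of fibers in each class will not be used as a copy fraction.

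The strain description will list each arrangement separately, without inferring a position for construct-only fibers.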